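Dear colleague,

What else arrives when you deliver a treatment? Fly physiologists switch on genes in larval muscle with a driver called Gal4. For unknown reasons, the driver alone can shrink the muscle's response to each packet of transmitter. Compared only with wild-type larvae, an innocent gene takes the blame.

Cell biologists carry signalling proteins to mouse blood progenitors on tiny lipid-protein disks. Empty disks can increase cell numbers too, and again nobody knows why. Against buffer alone, the cargo gets credit for its carrier's work. Both comparisons leave out the means of delivery along with the thing delivered.

That brings me to your proposal.

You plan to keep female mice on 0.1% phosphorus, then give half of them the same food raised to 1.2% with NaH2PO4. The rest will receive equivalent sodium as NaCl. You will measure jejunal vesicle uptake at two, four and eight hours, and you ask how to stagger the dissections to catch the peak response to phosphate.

Your phosphate also has a means of delivery, its salt, and this one acidifies the food. NaCl covers the sodium and leaves the acid unmatched. In rats, acidic high-phosphate diets can raise intestinal uptake within hours, but that rise hasn't been reproduced with pH-matched diets. Findings vary between labs, and acidity remains an unproven explanation, so in mice this is a suspicion. Still, you might carefully time a peak that belongs to the formulation.

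Rather than feeding an empty carrier, remove the pH difference. Begin with 41.3 g K2HPO4 plus 17.7 g NaH2PO4 per kilogram. Slurry each finished diet in water identically, base included, and adjust to pH 7.2. Balance both cations. Then compare base, acidic and blended diets at four hours, interleaving the dissections. If only the acidic diet raises uptake, don't call that a phosphate response. Schedule the full time course with the matched pair.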